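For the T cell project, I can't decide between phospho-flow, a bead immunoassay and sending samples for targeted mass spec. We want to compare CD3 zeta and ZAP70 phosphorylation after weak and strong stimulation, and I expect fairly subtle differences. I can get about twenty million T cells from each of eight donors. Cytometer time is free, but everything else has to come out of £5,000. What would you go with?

I'd go with phospho-flow, because it distinguishes a few cells responding strongly from all responding slightly, and you can afford replicates.

Use CD3 zeta pY142 and ZAP70 pY319 antibodies, with 500,000 rested cells per condition in triplicate at 0, 1, 2, 5 and 10 minutes. Fix directly in 2% formaldehyde and permeabilise with cold methanol. Barcode and pool each donor's conditions before staining to minimise tube variation, then analyse paired by donor. Allow roughly £2,500.

Pilot one donor first, with pervanadate and Src inhibitor controls, checking that your surface markers survive methanol. If weak stimulation is lost in background, spend the remainder on beads, which may detect it better but average across cells. Targeted mass spec is better for resolving individual ITAM tyrosines, but would probably exceed your budget and cell numbers.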